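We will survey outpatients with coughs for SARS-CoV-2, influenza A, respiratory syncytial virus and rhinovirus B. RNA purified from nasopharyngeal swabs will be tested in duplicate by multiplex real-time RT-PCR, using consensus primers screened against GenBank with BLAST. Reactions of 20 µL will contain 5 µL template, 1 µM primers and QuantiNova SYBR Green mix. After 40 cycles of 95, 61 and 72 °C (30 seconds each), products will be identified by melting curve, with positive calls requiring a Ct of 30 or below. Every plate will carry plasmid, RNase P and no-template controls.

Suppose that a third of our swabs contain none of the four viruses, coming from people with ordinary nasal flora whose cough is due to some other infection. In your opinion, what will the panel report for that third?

SYBR Green with melt identification works best on clean templates such as plasmids, because it relies on the target being the only thing that amplifies efficiently. Your virus-free swabs contain plenty of human and bacterial nucleic acid, which neither plasmid nor water controls mimic, so mispriming and dimers among eight primers at 1 µM deserve thought. To produce a false call, though, an artefact must both cross threshold by cycle 30 and melt like a viral product. With screened primers annealing at 61 °C, off-target products generally appear late, and dimers usually melt lower. Few should pass both tests.

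Related viruses are a more plausible exception. Some of these patients will have rhinovirus A or C, or an enterovirus, and primers in the conserved 5′ untranslated region could amplify them. That requires both primers to match well, which your BLAST screen should reveal, provided you examined those relatives.

I expect the panel to report all or nearly all of that third as negative for the four viruses, with RNase P positive in its own well. Some wells will probably show late amplification or stray melt peaks, which your calling rules should correctly reject.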